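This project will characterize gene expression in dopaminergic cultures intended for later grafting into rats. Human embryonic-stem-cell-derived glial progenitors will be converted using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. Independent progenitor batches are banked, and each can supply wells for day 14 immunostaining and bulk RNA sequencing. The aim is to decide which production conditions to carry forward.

The lead condition will be B27/Neurobasal without CHIR99021, SB431542, LDN193189, Noggin or valproate. The conventional alternative, NDiff227 with all five, is shared with fibroblast work and is expected to yield around a tenth as many TH neurons from glial progenitors. Since that expectation has little replication behind it, each base will be tested with all five, without CHIR99021, and with none.

All wells will receive doxycycline (2 µg/mL) from the day after transduction onward. Test media will replace glial medium on day 3 and contain GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM).

Selection will rest on TH-positive cells per well and their proportion among TAU-positive neurons, with batch as the replicate. Close rankings will be treated as unresolved. TAU alone will not decide, because it barely distinguishes these media.

Higher bulk glial expression will not disqualify a condition, as simpler medium lets unconverted glia proliferate. We will interpret it alongside GFAP and Ki67 staining. Advancement will require DDC expression and potassium-evoked dopamine release around day 21, neither of which establishes maturity.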